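Excess drug is supposed to keep a light-activated analogue from tagging its binding site. My reading says that real sites for weak, oily drugs sometimes get tagged anyway, possibly because both molecules fit, and so are struck off.

Likewise, DNA carried by a mobile element is often counted only if it matches one genomic location. Real segments shared with sibling insertions match several and are dropped. Both rules mistake a common property for a necessary one.

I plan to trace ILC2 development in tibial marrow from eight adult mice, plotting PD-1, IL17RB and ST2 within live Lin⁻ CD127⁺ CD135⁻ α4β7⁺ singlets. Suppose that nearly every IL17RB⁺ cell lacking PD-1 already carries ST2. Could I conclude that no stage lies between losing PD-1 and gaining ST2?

I'm also treating a usual trait as obligatory, which hides whatever lacks it. With α4β7 as my unique-match rule, a dim intermediate would vanish like the shared segments, and two successive changes would look simultaneous.

That intermediate exists. Its α4β7 has fallen with the arrival of IL17RB, while its IL18Rα will persist until after ST2 appears. I'll add IL18Rα, accept all α4β7 levels, and sort these late committed precursors as Lin⁻ CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺, placing the ST2 and PD-1 boundaries with fluorescence-minus-one controls.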